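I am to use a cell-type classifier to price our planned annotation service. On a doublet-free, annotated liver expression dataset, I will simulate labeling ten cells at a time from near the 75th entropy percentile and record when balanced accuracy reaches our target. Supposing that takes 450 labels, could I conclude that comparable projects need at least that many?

I would be treating the cost under one selection rule as the minimum, and this rule admits only moderately puzzling examples. Such rules can waste effort, probably because they bypass the most informative cases without gaining the spread of a random sample. My simulated annotator might rarely meet the liver cells that the model most needs, so my estimate would tend high and we could overcharge.

For cleaned data, the 75th percentile is less efficient than random picking, so it cannot even stand as a midway estimate. I will keep doublet removal as a separate step and simulate labeling the ten highest-entropy cells each round, starting from 20 chosen by markers. The saving has to be measured, so I will run random selection alongside over about ten splits and set the price from those curves.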